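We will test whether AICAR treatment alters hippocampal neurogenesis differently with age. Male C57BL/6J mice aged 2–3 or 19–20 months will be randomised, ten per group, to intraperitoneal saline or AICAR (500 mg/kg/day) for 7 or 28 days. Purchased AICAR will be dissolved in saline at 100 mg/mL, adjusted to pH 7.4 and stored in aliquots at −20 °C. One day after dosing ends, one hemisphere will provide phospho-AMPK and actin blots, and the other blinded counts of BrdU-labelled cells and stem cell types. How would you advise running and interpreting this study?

The detail that stands out is that tissue is collected a day after the last injection. AICAR is cleared within hours and enters the brain poorly, so the phospho-AMPK blot will report lasting changes in the hippocampus and may be flat even when dosing has worked.

A flat blot might prompt the worry that the purchased lot was inactive and had hidden an effect on neurogenesis. That would require a mislabelled or grossly degraded product. AICAR is a chemically defined, stable nucleoside, normally supplied with identity and purity data, and neutral frozen aliquots should keep well for this period. Losing a few percent would be immaterial at 500 mg/kg. Nothing here suggests a bad lot, so I would proceed without a separate potency experiment.

The stock gives a suitable injection volume of 5 mL/kg, or 0.15 mL for a 30 g mouse. Warm each aliquot until fully dissolved, adjust doses to current weight, and inject all groups at the same time of day. Give BrdU on an identical schedule relative to collection in every group. Labelling in the final days mainly measures proliferation, while claims about new neurons need a marker such as doublecortin, or a longer chase with NeuN. Freeze the blot hemisphere quickly, use phosphatase inhibitors, and balance groups across gels and staining batches. Count systematically spaced sections throughout the dentate gyrus.

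Treat the mouse as the experimental unit and fit age, treatment and duration together. The age-by-treatment interaction answers your question, whereas significance at one age alone does not. Old mice will have far fewer labelled cells, so compare proportional changes using a negative binomial model and report confidence intervals. An interaction would mean that systemic AICAR affects cell production differently with age, and a null result with narrow intervals would mean that this regimen has similar effects at both ages.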